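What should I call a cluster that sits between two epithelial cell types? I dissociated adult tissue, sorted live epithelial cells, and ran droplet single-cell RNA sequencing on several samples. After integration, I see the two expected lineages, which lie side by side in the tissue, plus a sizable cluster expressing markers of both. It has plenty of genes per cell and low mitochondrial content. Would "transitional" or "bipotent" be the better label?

Call it suspected doublets until you have tested it. Adjacent epithelial cells are held together by junctions that can outlast both the enzymes and the sorter. The platform's quoted doublet rate, usually under 10%, covers only cells that land together by chance. With attached pairs, estimates can reach about 30%, so even a large cluster may be an artifact.

Go back to the unintegrated data and cluster each sample alone. Score cell cycle first, and keep proliferating clusters, which can have high counts and mixed markers but also express genes such as Mki67. Then ask four questions.

1. Are UMI and gene counts higher than in both parent clusters?
2. Is the cluster without markers that set it apart from both parents?
3. Do DoubletFinder calls pile up there? Use an expected rate of 20%, pN = 0.25, and a pK sweep for each sample.
4. Does it match a synthetic doublet? Take each parent's mean normalized expression, average the two, and look for a correlation of at least 0.99 with the cluster's mean. Compare each parent alone too, since related cells always correlate well.

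If all four answers are yes, remove the cluster and report it as putative doublets. Keep it if it has singlet-level counts or its own markers.

You can estimate the implied overall rate as fAB / (2 × fA × fB), using the barcode fractions of the mixed cluster and its parents. This overshoots with preferential pairing or a large mixed cluster. An extreme answer should prompt a look at dissociation, ambient RNA, and possible real cells in the cluster.

Next, merge the cleaned samples and repeat at 10% to find rarer doublet clusters. Check whether the population appears under other dissociation protocols and agrees with lineage tracing.

These cutoffs are working choices, and computation cannot exclude rare intermediates. Before proposing one, show both programs in individual cells by in situ staining.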